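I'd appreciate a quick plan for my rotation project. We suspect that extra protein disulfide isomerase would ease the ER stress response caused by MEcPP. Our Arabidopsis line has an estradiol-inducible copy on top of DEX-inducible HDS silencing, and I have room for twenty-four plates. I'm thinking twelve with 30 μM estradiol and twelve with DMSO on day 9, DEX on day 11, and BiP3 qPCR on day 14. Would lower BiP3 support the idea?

Expect lower BiP3 even if the isomerase does nothing, because estradiol suppresses that marker in the stressed parent too.

Give half your plates to the parental silencing line. Within each genotype, spray six with estradiol and six with matched DMSO, then apply DEX to everything on your schedule. Using reference Ct minus BiP3 Ct, calculate each genotype's mean change with estradiol, and test the difference between those changes as the genotype × estradiol interaction. Pursue the isomerase idea if its line drops clearly further than the parent does.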